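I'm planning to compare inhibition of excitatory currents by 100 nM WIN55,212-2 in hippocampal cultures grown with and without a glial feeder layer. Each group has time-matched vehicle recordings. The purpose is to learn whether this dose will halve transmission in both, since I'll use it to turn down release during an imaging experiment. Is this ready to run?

Rundown could mimic inhibition, but your time-matched vehicle recordings cover that.

You are using one strong agonist, and a response that needs little receptor activity can conceal a large loss. WIN can look normal when CB1 barely supports endocannabinoid signalling, probably because of receptor reserve. Results across labs are mixed, so anyone claiming intact receptors should check with 2-AG and THC.

That hidden loss could exist in your cultures, but it can't change your answer. You need to know what this dose of WIN does, and you are measuring exactly that. Go ahead, using the stimulation rate planned for imaging. Calculate 100 × (1 − drug amplitude/baseline amplitude), allow for vehicle drift, and see whether both groups reach 50%.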